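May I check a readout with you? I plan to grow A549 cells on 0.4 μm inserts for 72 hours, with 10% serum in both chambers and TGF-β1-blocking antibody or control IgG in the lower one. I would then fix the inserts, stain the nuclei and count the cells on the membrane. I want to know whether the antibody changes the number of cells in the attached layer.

Your pores are 0.4 μm wide, which is too narrow for A549 cells to pass through. Membrane counts miss cells in long assays with serum on both sides when carcinoma cells cross 8 μm pores and fall into the lower well. Yours stay above the membrane, so counting there answers your question.

Seed equal numbers, fix at 72 hours, stain the nuclei, and count eight random fields on each upper surface. Compare the mean counts for antibody and IgG across three independent experiments, just as you planned.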